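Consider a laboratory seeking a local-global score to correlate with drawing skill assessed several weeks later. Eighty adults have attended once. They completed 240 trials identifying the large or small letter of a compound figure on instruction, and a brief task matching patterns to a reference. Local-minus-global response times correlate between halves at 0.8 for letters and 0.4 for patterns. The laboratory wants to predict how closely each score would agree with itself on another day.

The usual forecast shrinks both correlations by a common factor and picks the letters. Its flaw is that the factor belongs to the task, as a simple model shows.

Write a session's score as X = T + S + E, with independent trait, temporary state and trial error. The halves share T and S. Their correlation h, corrected to full length, therefore estimates

R = 2h/(1+h) = [var(T) + var(S)]/var(X).

Separate days share only T, so retest r = var(T)/var(X). Defining stability as s = var(T)/[var(T) + var(S)] gives r = sR or, when session reliabilities differ,

r ≈ s√(R₁R₂).

Extra trials raise R but leave s untouched. Instructed tasks have s around 0.3-0.5, probably through state effects, so the letters yield roughly 0.4 × 0.89, or 0.36. Matching appears far more stable and can win with R of just 0.57. That estimate is also no firm cap, since sampling error here allows roughly 0.3-0.75.

The procedure follows from this.

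1. Since one visit cannot reveal s, forecast by design: 0.3-0.4 for instructed tasks and provisionally 0.6-0.7 for matching. Favor matching for traits.
2. Intermix about 32 free-choice and 32 single-answer trials. Score the former as mean choice (global +1, local −1) and the latter as median correct local time minus median correct global time. Accuracy differences and free-choice times retest poorly with so few trials.
3. Since the model assumes people follow instructions, flag letter accuracy below 0.6 in any level-by-congruence cell as possible wrong-level responding.
4. Collect a second session, bootstrap participants for h and r, and compute s = r/√(R₁R₂). High h with low r implicates S. A low h that r matches or exceeds implicates E, so add trials.
5. Since tasks need not share T, correlate their scores. Expect matching times to track preference but hardly to track letter bias.

The matching-time forecast has narrow support, confined to young adults, brief references and intermixed choices. Step 4 tests whether it holds locally.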